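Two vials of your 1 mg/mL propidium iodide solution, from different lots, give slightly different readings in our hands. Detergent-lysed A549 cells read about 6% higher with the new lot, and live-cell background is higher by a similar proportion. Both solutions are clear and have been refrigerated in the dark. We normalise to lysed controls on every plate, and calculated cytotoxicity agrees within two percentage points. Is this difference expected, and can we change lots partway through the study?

Yes, a difference of about 6% is unsurprising between lots, and you can change partway through the study. Because the lysed signal and live-cell background rose by the same proportion, the likeliest explanation is a small difference in dye concentration. Normalising to lysed controls cancels that out, as your agreement within two percentage points shows. Nothing you describe suggests that either vial has deteriorated.

When you switch:

- Use one lot for all samples and controls on a plate, and ideally for a whole experiment.
- Keep your working dilution, incubation time and reader settings the same. No correction factor is needed.
- Check that the brightest lysed wells remain within the reader's linear range, if they were already near its limit.
- Record both lot numbers and the changeover date, and keep your comparison as evidence that the lots are equivalent in your assay.
- Review any acceptance limits or imaging thresholds based on raw fluorescence, since those may shift slightly.

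If your comparison covered low, intermediate and high cytotoxicity, no further testing is needed unless your quality system requires it. If it covered only one level, a single dose-response plate with both lots would complete the record. Continue storing the solution refrigerated and protected from light, and set aside enough of the new lot to finish the study.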